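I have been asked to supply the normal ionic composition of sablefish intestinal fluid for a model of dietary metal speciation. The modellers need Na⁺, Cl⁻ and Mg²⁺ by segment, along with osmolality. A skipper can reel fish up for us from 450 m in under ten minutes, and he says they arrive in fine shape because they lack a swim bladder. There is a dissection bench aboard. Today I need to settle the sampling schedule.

That ascent means towing each fish at nearly a metre per second, which probably forces seawater into its intestine, swim bladder or not. I could hand the modellers inflated anterior Na⁺, Cl⁻ and osmolality, diluted Mg²⁺, and a false absorption gradient.

I will take their numbers from fish rested in aerated tanks at bottom temperature, unfed and unhandled for the last four days. The shortest adequate rest is unknown, so I will start around day nine and continue until values settle. A few deck dissections will serve only as a post-capture comparison.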